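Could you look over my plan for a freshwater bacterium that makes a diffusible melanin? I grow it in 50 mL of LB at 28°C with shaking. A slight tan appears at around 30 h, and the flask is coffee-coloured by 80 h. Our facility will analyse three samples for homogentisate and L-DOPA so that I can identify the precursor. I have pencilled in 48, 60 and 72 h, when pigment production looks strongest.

Colour lags behind free homogentisate, which can be nearly exhausted while pigment is still forming. All three of your times could therefore miss it and wrongly suggest the L-DOPA route. Take your main sample as soon as the tan appears, around 30 h, following the flask rather than the clock. Take the others at about 24 and 36 h, since this narrow window is known mainly from one strain and yours may differ. Immediately remove the cells, add 100 µL of glacial acetic acid per mL, spin again and store at −20°C.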